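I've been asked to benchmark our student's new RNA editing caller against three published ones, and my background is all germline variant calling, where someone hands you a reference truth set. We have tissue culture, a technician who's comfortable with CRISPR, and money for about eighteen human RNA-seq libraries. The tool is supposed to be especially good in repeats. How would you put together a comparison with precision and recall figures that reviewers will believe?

There is no Genome in a Bottle equivalent for editing, so I'd combine an editing-null line for false positives, simulation for recall, and amplicon validation for precision. Avoid treating REDIportal as truth, because it favours sites that existing callers find.

Have your technician knock out both ADAR (ADAR1) and ADARB1 (ADAR2) in HEK293T, which tolerates their loss. Target the deaminase domains so both ADAR1 isoforms go, allow two to three months, and confirm by genotyping, western blot and loss of editing at known sites. Sequence six parental cultures, three independent double knockout clones in duplicate, and those clones rescued with either active or catalytically dead ADAR1 p110, making eighteen. Use stranded, rRNA-depleted libraries with 150-base paired reads, aiming for 80 to 100 million pairs. Add 30 to 40-fold parental genome sequencing, sacrificing the dead rescue if necessary.

Don't stop at an ADAR1 knockout. ADAR2 can sustain substantial Alu editing, mainly in introns, and scoring those calls as false penalizes sensitive callers. This may not hold in every line, so if you only get single knockouts, check for an excess of A-to-G over C-to-T and G-to-A clusters. Leave persistent calls unresolved unless DNA variants or misalignment explain them, and report precision as bounds.

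Run the callers on three parental libraries and reserve the other three for a reference set, built from simple pileups of sites that vanish in the double knockouts and have no DNA variant. Rescue adds confidence for ADAR1 sites, though overexpression also creates extra sites. Report recall against this set at adequately covered positions. Calls in the double knockouts, divided by parental calls at matched depth, estimate the false discovery rate.

Repeats need extra care, because a truly edited read placed on the wrong Alu also vanishes in the knockout. Simulate reads of known origin with realistic editing levels and hyperedited clusters, then align them from scratch. Also amplicon-sequence cDNA and genomic DNA at 100 to 200 loci, using primers in unique flanks. Sample randomly from shared and caller-specific calls, and weight the results by group size.

Report precision-recall curves separately for Alus, other repeats and unique sequence, split by coverage and editing level, and bootstrap by locus because sites cluster. Give every tool the same inputs and tuning effort, and freeze the student's code and the scoring rules before anyone sees the data.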